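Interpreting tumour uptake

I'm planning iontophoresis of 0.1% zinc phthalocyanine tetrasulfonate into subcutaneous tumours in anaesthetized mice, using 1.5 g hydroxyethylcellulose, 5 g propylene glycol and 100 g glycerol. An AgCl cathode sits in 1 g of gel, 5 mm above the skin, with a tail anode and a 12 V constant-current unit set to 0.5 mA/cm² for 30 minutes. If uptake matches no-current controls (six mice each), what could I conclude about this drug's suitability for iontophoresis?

The thing to work out is whether 12 V can push your set current through this gel. Carrying 0.5 mA/cm² across 5 mm requires a conductivity of at least 20 µS/cm, even before the skin and tail contact take their share of the voltage.

The lack of added salt would not be fatal in water, where roughly 1 mM drug and its counterions would provide several hundred µS/cm. But your recipe contains no water. It is almost all glycerol, which is several hundred to a thousand times more viscous, and ion mobility falls roughly in proportion. I would estimate around 1 µS/cm, giving about 500 kΩ for a square centimetre of gel and requiring roughly 250 V. Your unit would hit its voltage ceiling and deliver perhaps 0.02 mA/cm², about a twentieth of the setting. Warming, absorbed moisture and chloride released by the cathode would help somewhat, but are unlikely to close that gap in 30 minutes.

Matching uptake would therefore tell you essentially nothing about the drug's suitability for iontophoresis, because the treated mice would probably have received very little current. Before using animals, put an ammeter in series with the loaded chamber and check the current and voltage. Reformulate as an aqueous hydroxyethylcellulose gel, keeping added salt low because small anions compete with the drug, and confirm that 0.5 mA/cm² holds throughout each treatment. Only then would a null result count against delivery under these conditions.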